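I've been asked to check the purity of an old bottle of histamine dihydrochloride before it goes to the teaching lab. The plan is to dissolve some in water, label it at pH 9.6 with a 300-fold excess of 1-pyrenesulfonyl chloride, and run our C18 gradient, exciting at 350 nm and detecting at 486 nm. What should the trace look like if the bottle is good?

I'll be judging a substance by what a reaction makes of it. If that reaction has more than one route open, the method supplies its own diversity, and the starting material gets the blame. Sequencing of DNA repair fragments has a similar pattern: amplification probably starts at internal bases resembling the adapter, and the shortened reads pass for cuts made by the cell.

Here the extra forms would come from labelling a molecule with an imidazole ring as well as an amino group. Taking the largest peak as a fraction of the total would understate purity, and I might throw out a sound bottle, even believing that it contained cadaverine.

The number of forms is something I have to know rather than deduce. Linear polyamines give single peaks, but fully labelled histamine can give three widely spaced ones, each with excimer emission and the same two-label mass. Why three isn't settled. I'll run fresh reference histamine by itself at several concentrations, beside a reagent blank, and mark all its peaks. The last should fall just after cadaverine, so I'll run that separately too and require a resolution of 1.5. Then I'll compare summed histamine areas between old and fresh material.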